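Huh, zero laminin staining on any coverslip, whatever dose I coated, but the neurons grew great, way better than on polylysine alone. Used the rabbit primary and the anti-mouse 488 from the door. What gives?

Your secondary is the mismatch: anti-mouse won't detect a rabbit primary, so you'd get nothing at any dose. The improved growth suggests the laminin is there and working.

- Switch to an anti-rabbit secondary, about 1:500 for an hour at room temperature. If the coverslips are still in PBS, wash and restain them. Mounted ones can often be soaked free and given primary again.
- Include a polylysine-only coverslip and a no-primary control. A good coating looks like a uniform haze, so scratch it with a pipette tip to get a dark line for comparison.
- If it's still blank, check that the primary recognises your laminin's species and isoform, and test it on a dried spot of laminin stock or a tissue section with basement membrane.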